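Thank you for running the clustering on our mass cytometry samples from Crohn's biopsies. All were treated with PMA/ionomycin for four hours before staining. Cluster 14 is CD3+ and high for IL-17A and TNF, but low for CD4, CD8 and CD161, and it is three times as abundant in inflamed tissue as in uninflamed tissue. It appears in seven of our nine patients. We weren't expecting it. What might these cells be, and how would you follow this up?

My best bet is Th17 cells that have downregulated CD4, a well-known effect of PMA. Gut Th17 cells usually express CD161, but PMA/ionomycin can lower that too, apparently through internalization. The main alternatives are γδ T cells, true double-negative αβ T cells and MAIT cells. MAIT cells are usually CD161-bright, but low surface staining after stimulation doesn't exclude them.

I would follow up in this order:

1. Gate the cluster manually, checking viability, DNA content and event length, and confirm that it doesn't track with staining batch.
2. Compare its CD4 signal with that of B cells. Residual CD4 favors downregulation. Check TCRγδ, Vα7.2 and CCR6 if they were in the panel.
3. Compare inflamed and uninflamed frequencies per patient, paired where possible, so that one or two donors can't drive the result.
4. Split new biopsy digests from three or four patients into unstimulated and PMA/ionomycin conditions. Flow cytometry is sufficient, using the markers above plus CD3, CD8, CD161, TCRαβ, RORγt and IL-17A. Stain CD4 and CD161 (clone DX12) after permeabilization to detect internalized protein. The extent of CD161 loss at four hours is uncertain, so compare with a surface-stained aliquot. Put blood cells through your digestion to check for enzymatic CD4 loss.
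5. If it remains ambiguous, sort CD4+ and double-negative T cells before stimulating them, and see which produces this phenotype.

Even if these prove to be conventional Th17 cells, their enrichment in inflamed tissue is worth pursuing.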